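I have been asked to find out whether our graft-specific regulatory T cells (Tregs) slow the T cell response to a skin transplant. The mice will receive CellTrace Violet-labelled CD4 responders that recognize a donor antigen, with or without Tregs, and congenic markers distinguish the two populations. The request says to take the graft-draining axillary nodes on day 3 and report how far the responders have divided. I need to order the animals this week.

A quick answer from those nodes could say that working Tregs stimulate the response. I would see only the cells that had stayed. Divided responders leave control nodes, while antigen-specific Tregs appear to hold them back, so a suppressed node can contain more responders with less dye. Tregs may also begin dividing about a day after responders, letting retention dominate at first.

What I need most is several consecutive days and several organs. I will start from days 3, 4 and 5, moving that window after a responder-only pilot so that it covers early division, arrival in the spleen and falling node counts. Each day needs at least three to five mice with Tregs and as many without.

From every mouse I will take the draining nodes, spleen, a distant node and the graft, and obtain absolute responder counts with the Tregs gated out. I will compare dye profiles for each organ and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i and undivided cells are generation zero. It misses emigrants too, so it cannot rescue a lone harvest. I will omit it where divided or undivided cells are too few to fit, and remember that peaks are lost by about nine divisions, which can hide late suppression.

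Annexin V and a viability dye will tell me whether missing cells are dying. If the response is Th1, I will add CXCR3, because poor homing could also lower graft counts.

Extra divided cells in the node with fewer in spleen and graft would suggest retention, and node counts climbing while controls fall would suggest delayed exit. Less dilution, lower counts across organs and unchanged apoptosis would support reduced proliferation.

Retention is only inferred, from one infection model, and grafts may differ. To check, I will give additional groups, with and without Tregs, the egress blocker FTY720 daily from just before antigen exposure, and confirm that their spleens hold almost no divided responders. This paired check is unvalidated, but a division deficit that survives it would be hard to blame on exit.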